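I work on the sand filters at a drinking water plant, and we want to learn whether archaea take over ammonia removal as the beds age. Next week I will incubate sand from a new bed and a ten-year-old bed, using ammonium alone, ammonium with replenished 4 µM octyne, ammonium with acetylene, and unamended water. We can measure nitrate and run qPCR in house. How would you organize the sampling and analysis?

Plan to verify the octyne in each sand. Bacteria can remain active at that dose, and unequal inhibition could masquerade as an age effect.

Include several doses if possible, follow nitrate, and quantify both groups' amoA genes when every treatment begins and ends. Bacterial growth with nitrate accumulation under octyne signals escape. In that case, fit a growth model to all treatments together, letting each bed have its own surviving fraction of bacterial activity. Compare the beds using the modeled uninhibited rates, since the raw octyne-to-control ratio would overstate the archaeal share.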